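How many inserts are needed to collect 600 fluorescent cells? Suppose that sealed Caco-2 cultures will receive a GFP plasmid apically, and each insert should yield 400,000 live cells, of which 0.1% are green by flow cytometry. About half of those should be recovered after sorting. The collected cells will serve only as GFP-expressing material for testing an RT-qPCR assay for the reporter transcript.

Start with what the cytometer receives. Dissociation pools I positives from within the sheet and O positives from on top of it among N live cells. The measured fraction is therefore f = (I + O)/N.

A claim about apical entry would need I and O separated by confocal imaging. Rare positives can overlie a sealed sheet, as in tonsil cultures exposed apically to B cells carrying Epstein-Barr virus, and one would then have to ask whether they began there or were expelled.

Here, however, the cells are wanted only for their reporter transcript. A live green cell supplies it wherever it sat and however it arrived. The useful quantity is I + O, which is exactly what flow cytometry counts.

With recovery r, each insert supplies r(I + O) = rfN cells. For a target of T cells, the number of inserts is T/(rfN), rounded up. Substituting gives 600/(0.5 × 0.001 × 400,000) = 3.

Transfect three inserts, set the gate with an additional untreated one, and sort the live green cells as usual.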